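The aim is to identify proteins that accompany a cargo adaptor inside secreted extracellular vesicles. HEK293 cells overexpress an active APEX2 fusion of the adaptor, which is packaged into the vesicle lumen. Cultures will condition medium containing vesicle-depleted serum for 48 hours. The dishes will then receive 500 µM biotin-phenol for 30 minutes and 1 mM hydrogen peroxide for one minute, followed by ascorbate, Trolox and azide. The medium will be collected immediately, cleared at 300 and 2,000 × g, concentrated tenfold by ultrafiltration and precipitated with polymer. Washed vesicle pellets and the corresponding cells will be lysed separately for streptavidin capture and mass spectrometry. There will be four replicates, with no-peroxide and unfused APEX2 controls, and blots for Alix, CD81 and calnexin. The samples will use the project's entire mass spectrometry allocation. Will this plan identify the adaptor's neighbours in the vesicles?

Almost every vesicle I collect will have left its cell before the peroxide arrives. One minute is too short for appreciable export of newly labelled protein, so my signal must come from APEX2 working inside vesicles already floating in the medium. That is chemically possible, since both reagents can cross membranes, and it means that prompt collection is not itself a fault.

Polymer will bring down serum proteins and other particles, but stringent streptavidin washes and the controls should remove or identify much of that background. Clearing spins and the calnexin blot address gross cellular contamination. Labelling may reach much of a small vesicle's lumen, which limits claims of direct contact but suits my aim of finding proteins that travel with the adaptor.

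Will enough labelling happen in those vesicles? The fusion is active in cells, but the secreted enzyme may have spent up to two days at 37 °C without a fresh supply of haem. It represents a small amount of material dispersed in spent medium, where serum albumin can bind biotin-phenol and catalase can consume peroxide. Concentrating the vesicles after quenching cannot make up for a reaction that barely ran. The cell lysates could label beautifully regardless, and Alix and CD81 would show only that I had recovered vesicles.

If labelling were weak, the fusion, no-peroxide and unfused samples would all yield mostly bead background. Four replicates would measure that background well, and I would have spent the allocation on a list that could not distinguish absent neighbours from absent chemistry. The cellular list would be no substitute, because neighbours in the cytoplasm need not be exported.

I cannot say that the plan will fail, but I have too little evidence to stake everything on it. I will first take one preparation through the exact protocol and probe the vesicle lysates with streptavidin on a blot. I will release the mass spectrometry allocation only if the fusion gives multiple peroxide-dependent bands clearly above both controls.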